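Glance at dark patches in a virus-treated bacterial culture, and you might declare that the strain builds biofilm. Yet strains with no biofilm matrix can form such patches, possibly because polymers from burst cells crowd the survivors together. A matrix stain can tell the two apart.

Plant virologists risk a similar slip with geminiviruses, whose particles are two shells fused together. Separate shells, probably leashed by DNA, have much the same outline and swell the tally of correctly built particles. In both fields, a search for a shape finds more than its intended target.

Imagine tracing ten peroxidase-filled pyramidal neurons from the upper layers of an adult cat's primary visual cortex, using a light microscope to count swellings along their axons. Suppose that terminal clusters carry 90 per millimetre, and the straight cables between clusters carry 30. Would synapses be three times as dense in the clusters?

A swelling, like a patch or a pair, might be something else in the same guise. If the cables carry more of these pretenders, threefold understates the contrast.

They do carry more. Nearly every cluster swelling makes a synapse, but about half of those on the cables contain energy-supplying mitochondria and none of the vesicles that release transmitter. Each region needs its own multiplier, about 1 for clusters and 0.55 for cables. That gives 90 synapses per millimetre against roughly 16. Allow the cable multiplier to range from 0.4 to 0.7, and report a contrast of about 5.5-fold, plausibly between 4.3 and 7.5.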